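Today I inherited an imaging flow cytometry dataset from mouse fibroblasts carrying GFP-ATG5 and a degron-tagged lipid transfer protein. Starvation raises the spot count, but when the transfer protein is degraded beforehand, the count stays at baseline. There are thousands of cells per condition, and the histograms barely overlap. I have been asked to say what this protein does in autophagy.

All those cells make me confident that spots are gone. They cannot tell me whether ATG5 has left membranes, because a haze of tiny coated vesicles could score the same as free protein. Binding might even have increased.

So I need to break cells open. I will prepare fed, starved, and starved plus depleted cultures on the cytometry schedule, homogenize them cold without detergent, remove debris, and ultracentrifuge. Then I will blot input, supernatant and pellet for ATG12–ATG5 and WIPI2, checking separation with calnexin and GAPDH. My key number is pellet target/calnexin after depletion, divided by that in the starved control.

Lipidation is its own question. I will measure LC3-II early, with and without concanamycin A to account for turnover.

An emptier pellet with unchanged input would point me toward recruitment or retention. A full pellet with little LC3-II would move the defect past binding, no later than lipidation. If both hold up, I will suspect assembly. Aggregates also sediment, so I want a flotation control, and I still cannot claim phagophore localization.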